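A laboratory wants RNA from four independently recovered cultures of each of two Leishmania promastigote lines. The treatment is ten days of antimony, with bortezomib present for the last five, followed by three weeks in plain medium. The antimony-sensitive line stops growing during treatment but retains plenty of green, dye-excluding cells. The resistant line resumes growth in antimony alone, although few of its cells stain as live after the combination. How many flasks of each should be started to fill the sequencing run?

The number follows from the chance that one flask regrows, which staining does not supply. An arrested cell can retain its membrane and GFP after losing the ability to divide, whereas a few competent cells, too scarce to count well, can refill a flask. The line that looks healthier may need far more flasks.

1. Treat each flask as a trial that either recovers by day 21 after washout, with probability p, or does not. Each line, dose and schedule has its own p.

2. Estimate it in a pilot with independently treated flasks and antimony-only controls. Record absolute live counts, wash, and look weekly for motile, multiplying cells. Check that controls regrow and that positives survive passage. If x of m flasks recover, take p = x/m and calculate a binomial interval.

3. Among n independent flasks, any particular pattern of j successes has probability p^j × (1 − p)^(n − j), and there are C(n, j) such patterns. The chance of at least four recoveries is therefore

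P = 1 − Σ C(n, j) × p^j × (1 − p)^(n − j), summed over j = 0 to 3.

4. Increase n until P reaches the confidence you need. For 90% confidence, p = 0.9 requires five flasks and p = 0.25 requires 25. Simply taking 4/p gives 16 flasks in the latter case, which succeeds only about 60% of the time.

5. If no pilot is possible, provisionally use 0.20 to 0.25 for the arrested sensitive line and 0.9 for the resistant one. These values rest on thin evidence and apply only to promastigotes on this regimen, so replace them with your own as soon as you can.

6. Repeat the calculation with a lower p, such as the bottom of your interval. At p = 0.15, those 25 flasks deliver four recoveries only about half the time.

Keep negative flasks past the deadline, since recovery can take five weeks, and record them as showing no regrowth by the last day inspected.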